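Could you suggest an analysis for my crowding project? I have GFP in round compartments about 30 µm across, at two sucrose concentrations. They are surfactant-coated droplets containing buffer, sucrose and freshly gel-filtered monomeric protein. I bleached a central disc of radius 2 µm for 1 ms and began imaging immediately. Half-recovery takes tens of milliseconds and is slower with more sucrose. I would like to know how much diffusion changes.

These curves arise as unbleached molecules diffuse into the disc. In nuclei, a few percent of slow molecules can lower the fitted coefficient without any change in fast diffusion, although labs disagree on whether free GFP has such a pool. Your droplets hold purified monomer in simple solution, with nothing to hold a subset back, and your bleach is brief. Fit one component as usual, using D ≈ 0.224w²/t½ for disc radius w and half-recovery time t½. Check the residuals, then compare D between concentrations, with confidence intervals from independent preparations.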